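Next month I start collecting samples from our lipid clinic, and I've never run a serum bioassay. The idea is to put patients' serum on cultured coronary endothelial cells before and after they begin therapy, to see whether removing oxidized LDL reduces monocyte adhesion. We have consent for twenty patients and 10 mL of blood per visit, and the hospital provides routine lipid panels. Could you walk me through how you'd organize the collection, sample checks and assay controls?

I'd bank paired sera and test each patient's pair on the same plate, after piloting with volunteer serum. Therapy changes more than oxidized LDL, so include depletion and add-back to test its contribution.

Collect before the first dose and at eight to twelve weeks, handling both visits identically.

- Draw fasting morning blood, with 8 mL for serum and 2 mL in EDTA for an oxidized LDL ELISA.
- Let serum clot for 30 to 60 minutes, then spin at 1,500 to 2,000 g for 10 minutes. Expect 3 to 4 mL. Spin the EDTA tube promptly.
- Freeze 250 µL aliquots at −80 °C within two hours.
- Record hemolysis, lipemia, medication and recent infections. Add apoB and hsCRP to the lipid panel if possible.
- Use the ELISA to check that oxidized LDL per mL fell. The lipid panel can't confirm this, because oxidation per particle may also change.

Pilot 5%, 10% and 20% serum, choosing a concentration that preserves the monolayer. A reasonable start is 10% for six hours on confluent cells from one donor at passages four to six. Wash, add 50,000 calcein-labeled THP-1 cells per well of a 96-well plate for 30 minutes, then wash gently three times and read. Skip heat inactivation unless serum proves toxic, since heating can alter lipoproteins.

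Run blinded triplicates with these controls:

- Medium alone and one healthy serum pool show background and plate drift.
- TNF-α at 10 ng/mL confirms that the cells respond.
- Oxidized and fresh native LDL, each at 50 µg/mL in pooled serum, test sensitivity to oxidation. Check both for endotoxin.
- In a subset, compare antibody depletion of oxidized LDL with mock depletion and add-back, confirming removal by ELISA. Removing all apoB lipoproteins is an easier but less specific fallback.

Analyze paired differences with the patient as the unit. Practice washing until replicate CVs are below about 20%, and photograph the wells, because lost endothelium can masquerade as changed adhesion.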